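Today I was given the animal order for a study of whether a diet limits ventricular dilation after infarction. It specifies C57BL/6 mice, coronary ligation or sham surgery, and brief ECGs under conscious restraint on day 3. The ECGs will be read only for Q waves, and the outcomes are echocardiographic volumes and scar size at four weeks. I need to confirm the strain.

I will keep C57BL/6 and order as usual. The strain becomes a problem when restrained ECGs must reveal falling SDRR or RMSSD, because its variability is already minimal. For that purpose I would consider C57BL/6 × 129 F1 hybrids, which start three to four times higher and fall roughly 60–80%, allowing for half to die and piloting baselines because labs' findings conflict. Our ECGs only identify Q waves, and neither volume nor scar measurements need high variability. I will size the groups from our echocardiographic spread and usual losses.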